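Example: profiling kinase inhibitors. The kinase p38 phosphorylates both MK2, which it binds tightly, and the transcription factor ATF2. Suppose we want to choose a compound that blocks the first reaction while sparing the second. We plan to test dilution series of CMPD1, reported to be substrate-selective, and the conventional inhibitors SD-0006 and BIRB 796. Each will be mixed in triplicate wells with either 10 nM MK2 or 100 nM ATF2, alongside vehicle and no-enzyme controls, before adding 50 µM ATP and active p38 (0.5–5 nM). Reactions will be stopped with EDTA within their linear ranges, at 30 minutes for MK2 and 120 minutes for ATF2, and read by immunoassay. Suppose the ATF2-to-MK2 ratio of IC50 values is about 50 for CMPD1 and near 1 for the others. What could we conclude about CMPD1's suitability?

A 50-fold window seems to make CMPD1 the clear choice. Yet each well contains only one substrate, whereas in a cell both draw on the same p38. CMPD1 could look selective because it preferentially inhibits p38 that has MK2 docked on it. If so, it would hold the kinase in an unproductive complex that is also unavailable to ATF2, an effect the ATF2-only wells cannot reveal.

The amounts make this a real possibility. MK2 binds tightly and, at 10 nM, exceeds p38 by two- to twentyfold, so it could occupy most of the enzyme. ATF2 binds much more weakly and is unlikely to displace it at 100 nM. Blocking MK2 phosphorylation would then suppress ATF2 phosphorylation at similar doses. Selectivity could survive if CMPD1 instead released MK2, or if p38 were in excess, but these assays establish neither.

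We should repeat the titrations with both substrates together at realistic protein ratios, then check in cells. The window may well collapse, so the separate IC50 values do not justify choosing CMPD1 to spare ATF2.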